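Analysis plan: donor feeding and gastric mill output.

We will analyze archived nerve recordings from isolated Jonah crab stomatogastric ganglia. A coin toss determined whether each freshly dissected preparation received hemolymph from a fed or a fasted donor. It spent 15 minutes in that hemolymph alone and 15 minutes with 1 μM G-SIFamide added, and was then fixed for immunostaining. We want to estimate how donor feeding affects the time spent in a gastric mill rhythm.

All preparations will enter an ordinary unpaired comparison. A response would need excluding if the ganglion had previously received G-SIFamide in hemolymph, or at 10 μM in saline, since either suppresses subsequent gastric mill activation for hours. These ganglia were fixed after their only peptide application, so every response is a first response and no carryover adjustment is needed. We will identify the rhythm by inferior cardiac neuron bursts of at least one second, calculate one rhythmic fraction per ganglion, and report the difference between groups with its confidence interval.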